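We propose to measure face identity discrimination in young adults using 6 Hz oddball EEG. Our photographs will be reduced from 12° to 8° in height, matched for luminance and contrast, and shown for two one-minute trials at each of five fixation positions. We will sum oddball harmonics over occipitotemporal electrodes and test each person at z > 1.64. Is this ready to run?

The obvious objection, that oddballs might stand out merely by being brighter, is met by the luminance matching.

I paused longer over the scaling down of briefly shown images. Discrimination can suffer when pictures get small, possibly because a glance no longer yields their fine detail. With 3° faces, only about one adult in seven reaches significance at all five positions, and ordinary observers look deficient.

That loss, however, requires faces below the plateau in detection, which begins near 6.7° and extends to at least 12°. Your reduction stays within that range, and your participants, rate and recording time are those to which it applies.

Run the study as written, at 8°, with two minutes per position. Expect about 85–90% of individual tests to be significant, and about two thirds of participants to pass at every position.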